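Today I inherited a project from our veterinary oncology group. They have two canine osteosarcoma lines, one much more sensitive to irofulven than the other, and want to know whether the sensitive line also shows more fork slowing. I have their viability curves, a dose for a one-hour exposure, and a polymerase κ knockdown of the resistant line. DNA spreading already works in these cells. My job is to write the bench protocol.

Most people would start with CldU, drug and then IdU at once, to keep the tracks close. But irofulven is an illudin derivative that needs reductive activation. With illudin S, slowing develops over hours after washout, so an immediate pulse here could make two different lines look alike. I would rather lose track continuity than miss the effect.

I will record the baseline with 25 µM CldU for 30 minutes, wash, treat for an hour and wash again. The cells will then sit in plain medium for about three hours before receiving 250 µM IdU for 30 minutes. Nearby tracks may belong to different forks by then, so my summary will be median IdU length over median CldU length for each dish. Vehicle dishes get the same wait and should read near one.

The interval rests on thin evidence from human fibroblasts, and I am changing both species and drug. I will pilot zero, one and three hours, keeping the shortest gap that clearly separates the knockdown from its parent. I will also follow BrdU incorporation by flow cytometry, since the two tumor lines may activate the drug differently.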